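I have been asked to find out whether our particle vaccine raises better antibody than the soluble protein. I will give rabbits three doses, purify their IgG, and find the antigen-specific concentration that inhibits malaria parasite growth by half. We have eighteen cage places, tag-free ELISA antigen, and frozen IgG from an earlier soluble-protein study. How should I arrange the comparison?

The freezer is tempting, but everything in it comes from one round of immunization. Results that share a starting point can agree closely and be displaced together. Chemists meet this when a calculation of ring aromaticity passes its internal diagnostic, yet another method classifies the ring differently.

My stored samples could likewise look consistent while making the particle seem better or worse than it is. The evidence is sparse and the cause unknown, but potency per microgram of specific IgG can move two- to threefold between identically vaccinated cohorts. Re-assaying preserves that gap.

I will randomize one delivery into seven particle, seven soluble-protein and four control rabbits, dosed and bled together. The frozen IgG stays out of the vaccine ratio. Against its old values it will test for drift, and if those hold, against the fresh soluble-protein group it will test for a cohort or lot effect.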